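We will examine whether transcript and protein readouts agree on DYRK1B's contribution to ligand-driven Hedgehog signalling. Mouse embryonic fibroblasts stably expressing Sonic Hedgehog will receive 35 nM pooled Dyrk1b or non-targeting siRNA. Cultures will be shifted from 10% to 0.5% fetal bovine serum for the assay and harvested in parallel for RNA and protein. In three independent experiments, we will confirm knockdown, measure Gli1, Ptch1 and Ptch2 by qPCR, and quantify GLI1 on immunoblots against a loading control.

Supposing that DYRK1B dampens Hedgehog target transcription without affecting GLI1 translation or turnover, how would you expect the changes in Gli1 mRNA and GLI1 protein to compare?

The straightforward expectation is that Dyrk1b knockdown raises both Gli1 mRNA and GLI1 protein. Gli1 is itself a Hedgehog target, so relieving transcriptional restraint should increase its transcript, along with Ptch1 and Ptch2. At steady state, protein abundance is proportional to mRNA abundance if translation per transcript and protein degradation stay constant.

Two features could disturb that agreement. Lowering serum can change overall translation and protein turnover, but both siRNA groups undergo the same shift, so those effects should largely cancel in the knockdown-to-control ratio. Protein also lags behind mRNA, which could make its increase look smaller in a simultaneous harvest. For that to matter, the cells would have to be collected while the transcript was still climbing quickly, or GLI1 would have to be very long-lived. GLI1 turns over on a timescale of roughly hours, whereas knockdown and low-serum incubation ordinarily take a day or more, leaving time for the protein to follow. Feedback through GLI1 and Patched may change the size of the transcriptional response, but it does not uncouple the protein from its message.

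The straightforward expectation therefore holds. Gli1 mRNA and GLI1 protein should rise by approximately the same factor relative to the non-targeting control. A doubling of the transcript, for example, should give roughly twice the normalised band intensity, with the agreement limited by the lower precision of immunoblotting.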